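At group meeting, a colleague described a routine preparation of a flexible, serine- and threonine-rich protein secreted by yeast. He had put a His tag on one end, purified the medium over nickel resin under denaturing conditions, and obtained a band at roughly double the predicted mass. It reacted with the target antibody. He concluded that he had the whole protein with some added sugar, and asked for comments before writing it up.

Sugar can add more apparent mass than proteolysis takes away, so a band this high may contain only part of the protein. The target antibody needs only its epitope, and nickel resin can retain tagless fragments even in guanidine. His observations therefore fit a fragment too. He should do the following, giving priority to the blots and sequencing.

1. Annotate the construct with exposed lysines and arginines, where yapsins may cut, and with likely glycosylated regions and histidine clusters. Even three alternating histidines count. If one cut separates the tag from both features, a tagless glycosylated fragment becomes a main suspect.

2. Run tag and target blots side by side, preferably on versions tagged at either end. A band with only the C-terminal tag has probably lost its beginning. Look at a stained gel for small pieces that blotting misses.

3. Send all major bands, including the highest, for Edman sequencing, and allow for mixed starts. Multiply the residues from each start to the construct's end by 110 Da for a ceiling on polypeptide mass. Peptide mass spectrometry with nonspecific cleavage confirms identity, but it can miss long or glycosylated peptides, and leader peptides may come from minor species.

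4. Apply periodic acid–Schiff stain and digest with broad-specificity α-mannosidase, including an enzyme-only lane. Without N-glycosylation sites, staining plus a downshift supports O-mannosylation. PNGase F will not remove these sugars. The digested band cannot give length, because digestion may be partial and the enzyme may carry proteases.

5. Purify again with protease inhibitors. An unchanged pattern suggests earlier cleavage. If he tries a protease knockout, he must resequence, since another enzyme may cut nearby.

His final assignment should explain the starts, both blots, resin binding and the small pieces. The evidence for this behaviour is narrow, and binding through native histidines is inferred, so he must test his own protein. Until both ends are demonstrated, he should report an immunoreactive band of the observed apparent mass that may be truncated.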